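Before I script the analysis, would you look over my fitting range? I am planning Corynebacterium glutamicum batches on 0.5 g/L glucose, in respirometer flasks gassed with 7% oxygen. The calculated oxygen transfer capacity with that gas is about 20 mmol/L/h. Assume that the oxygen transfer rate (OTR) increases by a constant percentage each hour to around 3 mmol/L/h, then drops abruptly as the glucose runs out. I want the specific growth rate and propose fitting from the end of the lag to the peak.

Your range is fine. Reduced-oxygen gas is a reason to look at the shape of a curve, because Methylococcus capsulatus on an oxygen-poor feed slows for hours on its way into a transfer-limited plateau. Including that stretch lowers the fitted rate. Whether other organisms share the behaviour is unknown.

The culture you describe never approaches such a plateau, however. It peaks at roughly 15% of the flask's capacity and keeps a constant proportional increase until the sugar is gone. Glucose exhaustion ends the rise, and there is no gradual slowdown to cut away.

Have the script discard the lag and any initial readings lost in baseline noise. Take natural logarithms of the remaining OTR values up to the last reading before the drop, and fit ln(OTR) = a + µt. With time in hours, the slope is your specific growth rate per hour. Fit replicate flasks separately and view the residuals as usual.

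Go ahead with the whole rise from the end of the lag to the peak.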